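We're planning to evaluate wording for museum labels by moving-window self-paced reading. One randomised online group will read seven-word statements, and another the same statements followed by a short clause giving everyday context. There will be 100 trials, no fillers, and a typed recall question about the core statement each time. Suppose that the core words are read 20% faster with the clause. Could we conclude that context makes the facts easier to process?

Your edit changes two things together, what the material says and how much of it there is. Time spent at one's own pace reflects strategy as well as difficulty, and a strategy can shift with the size of the job, even on portions left untouched.

Your context group always faces a longer row of blanks. They may respond by giving each word less time, though nobody has established that mechanism. You could end up crediting helpful wording for something that extra length alone might produce, and recommending labels that are remembered less well.

So no, that result wouldn't show easier processing. In this task, lengthening alone can make unchanged words something like 25% faster, even when the addition follows them and every trial tests recall. Your supposed 20% is about that size.

Give the comparison group a neutral closing clause, matched to the context clause in words and as nearly as possible in characters. Keep the trials and questions the same, and compare both log reading time and recall between these equally long versions. If the bare statements interest you too, retain them as a third randomised group, but base any claim about context on the matched pair.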